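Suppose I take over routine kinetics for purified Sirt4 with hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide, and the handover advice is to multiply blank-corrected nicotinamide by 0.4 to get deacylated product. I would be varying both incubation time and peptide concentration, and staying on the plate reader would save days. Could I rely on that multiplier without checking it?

No. The advice addresses a real effect: on this substrate, Sirt4 liberates two or three nicotinamides for every deacylation that mass spectrometry registers. On the acetyl version, the tallies are equal. A blank without peptide can't absorb the difference, and HMG being a good substrate is no protection. A multiplier of 0.4 corresponds to a 2.5-fold gap, which is plausible, but no fixed factor is validated. If it drifts with concentration, it will bend my kinetic curves.

I also need to know that the MS side is accurate. Most likely the HMG peptide makes Sirt4 hydrolyze NAD⁺ without giving up its acyl group. But if substrate and product ionize differently, MS might be undercounting, and a borrowed factor could pass that error on to me.

Here is what I'll do:

1. I'll set up matched reactions for the coupled assay and LC-MS, beginning with 5 µM Sirt4, 500 µM peptide and 2 mM NAD⁺ at room temperature, plus no-peptide blanks.
2. At 0 and 60 minutes, I'll stop aliquots by adding the same volume of 0.5% trifluoroacetic acid.
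3. I'll put acetyl-CPS1 through both readouts. They should agree, and if they don't, I'll fix my setup before continuing.
4. Since acetyl can't expose a bias peculiar to HMG, I'll read HMG substrate and product against their own standards, allow for the twofold quench dilution, and confirm that the amount lost equals the amount made.
5. I'll calculate f = deacylated peptide / blank-corrected nicotinamide.
6. I'll repeat this across the times and concentrations I intend to use, including the extremes.

If f is stable, I'll try product = f × nicotinamide within that range, using my own value. If it moves, I'll fit the kinetics to LC-MS product directly. I'm booking the mass spectrometer before I run the first series.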